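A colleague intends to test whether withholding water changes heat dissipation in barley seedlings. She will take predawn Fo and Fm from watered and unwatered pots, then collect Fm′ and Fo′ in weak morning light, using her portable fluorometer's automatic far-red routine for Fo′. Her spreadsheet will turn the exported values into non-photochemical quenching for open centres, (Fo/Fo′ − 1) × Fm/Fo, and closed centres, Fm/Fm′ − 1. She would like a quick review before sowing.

The formulas are right, but the plan needs evidence that Fo and Fo′ are excited equally. Built-in far-red can slightly strengthen the measuring light, making Fo′ too large and open-centre quenching too small. Weak quenching is particularly vulnerable: if the true Fo/Fo′ were 1.10, a 2% inflation would erase about a fifth of the answer.

She can learn whether her unit does this by flicking far-red on and off several times over an inert fluorescent standard and a non-fluorescent blank, using the barley settings. Should either signal move, the remedy to try first is subtraction of any blank offset, followed by division of far-red readings by the standard's residual on/off ratio. A second standard with a different brightness will show whether that suffices.

She should be ready for the two spreadsheet columns to differ anyway. Wild-type Arabidopsis retains an open-centre value about a third below the closed one after correction, though barley's margin could be different. The plan should go ahead, with the toggle test added before the first measurement.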